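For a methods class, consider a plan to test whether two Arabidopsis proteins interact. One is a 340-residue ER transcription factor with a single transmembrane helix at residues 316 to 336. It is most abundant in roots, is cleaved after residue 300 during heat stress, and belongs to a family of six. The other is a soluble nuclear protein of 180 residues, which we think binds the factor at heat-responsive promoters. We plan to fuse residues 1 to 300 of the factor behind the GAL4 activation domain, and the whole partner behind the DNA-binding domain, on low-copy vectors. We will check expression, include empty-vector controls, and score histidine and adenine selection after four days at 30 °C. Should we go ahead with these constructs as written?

The first concern with an ER transcription factor in a two-hybrid assay is that its membrane anchor will keep it out of the nucleus. Your construct ends at residue 300, before the helix at 316 to 336, so the anchor is gone. Could the truncation remove the binding site? It matches the fragment released during heat stress, which is the form that would meet a nuclear partner, so the missing residues should not be needed for the interaction you propose. It also means that yeast need neither the plant protease nor a heat shock to produce that form.

A transcription factor may activate reporters by itself when fused to the DNA-binding domain, but you have put it on the activation domain, which is the right orientation. The partner could still activate on its own, or the factor could bind a reporter promoter, and your empty-vector controls will reveal either. Requiring both histidine and adenine selection guards against leaky growth, while the expression check covers a missing or degraded fusion.

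Root abundance has no bearing on expression from yeast vectors. The five relatives matter if you want to claim that binding is specific to this family member, but not for asking whether this one binds.

Could binding require promoter DNA, a plant-specific modification or a third protein? It could, and that would give a negative result despite a real association in the plant. Nothing you describe points to such a requirement, however, and it is a general limit of the assay that different boundaries or orientation would not fix. Likewise, growth would support binding in yeast without establishing that it happens at heat-responsive promoters.

Yes, go ahead with the constructs as written. If the two proteins bind each other with reasonable affinity, I expect growth on selection within four days for the pair and none for the empty-vector controls. I am confident that the design is a fair test, though whether they do interact remains open.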